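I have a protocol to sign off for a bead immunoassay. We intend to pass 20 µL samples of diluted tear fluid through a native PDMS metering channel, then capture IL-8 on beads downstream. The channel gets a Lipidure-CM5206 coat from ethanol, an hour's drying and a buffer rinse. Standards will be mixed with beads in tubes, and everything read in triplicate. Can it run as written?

Only the samples touch the channel, so its treatment has to work. That treatment amounts to evaporating a polymer solution on a solid that takes up almost none of the solvent. Chains left outside a material probably come away more readily than chains threaded into it.

For us, that could mean exposed PDMS taking IL-8 from a small, dilute sample while the standards escape the loss. I'd get tidy triplicates that all read low, and might call weak samples negative.

I won't sign yet. Ethanol coating with this polymer can leave PDMS nearly as sticky to protein as it began. I'll rewrite the step as 0.5 wt% polymer in one part ethanol to nine parts chloroform by volume, applied briefly in the hood and dried to constant weight. That version keeps blocking after ethanol washes and heat sterilisation, probably because swelling lets it root in the surface. Any acrylic holder must come off first, since chloroform attacks it. Albumin is the only protein for which I have evidence, so approval will depend on a low IL-8 standard reading the same with and without passage through the channel.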